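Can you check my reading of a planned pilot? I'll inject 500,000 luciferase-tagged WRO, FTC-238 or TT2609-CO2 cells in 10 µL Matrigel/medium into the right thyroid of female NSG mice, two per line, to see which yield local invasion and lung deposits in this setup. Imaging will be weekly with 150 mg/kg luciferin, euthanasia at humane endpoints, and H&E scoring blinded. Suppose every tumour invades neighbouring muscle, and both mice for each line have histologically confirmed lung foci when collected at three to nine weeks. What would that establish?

The pilot asks whether each line can invade locally and reach the lung under your conditions. That is a question about capability, so a positive finding carries much more weight than a negative one, even with two mice per line.

The thing I would consider with a thyroid graft is that it can compress the trachea or oesophagus and force euthanasia before lung deposits are large enough to find. That would matter if a line came back with clear lungs, because you couldn't tell inability to spread from lack of time. In the outcome you describe, however, all six mice have lung foci, including whichever was collected at three weeks. Early euthanasia could have limited the number or size of the deposits, but it has not caused any line to be misclassified.

The evidence is also of the right kind. Weekly luminescence tracks growth, although a bright neck tumour can obscure a faint chest signal. Your conclusion rests on blinded histology, which directly shows tumour infiltrating muscle and present in lung tissue.

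Two mice per line cannot give a precise metastatic frequency, and lungs collected anywhere from three to nine weeks cannot fairly rank the lines by aggressiveness. Neither is needed for your stated purpose, and the times to endpoint will give you a rough schedule for each line in a larger study.

The result would establish that WRO, FTC-238 and TT2609-CO2 can each form locally invasive tumours and produce lung deposits after orthotopic injection of 500,000 cells into female NSG mice, within the time that humane endpoints allow. You can report both features in two of two mice per line, and all three lines are reasonable candidates to take forward.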